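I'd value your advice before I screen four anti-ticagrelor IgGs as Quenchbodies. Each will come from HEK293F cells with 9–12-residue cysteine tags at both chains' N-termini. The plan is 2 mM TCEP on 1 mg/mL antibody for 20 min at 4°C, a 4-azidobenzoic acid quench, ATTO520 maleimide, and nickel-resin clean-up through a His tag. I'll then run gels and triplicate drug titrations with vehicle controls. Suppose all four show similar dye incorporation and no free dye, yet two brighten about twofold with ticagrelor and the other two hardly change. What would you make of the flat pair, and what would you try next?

Suppose we discard the flat pair and later learn that they were good antibodies. What would our controls have missed? Gels show attached dye, but they cannot show whether the antibody still binds or whether the dye was ever quenched.

We might have damaged or blocked the binding site. To flatten a titration, we would need to disable most molecules or weaken affinity beyond our dose range. Brief, cold TCEP treatment mainly reaches exposed tag cysteines and interchain disulfides, leaving the buried variable-domain disulfides intact, and the dyes sit on flexible tethers. Two antibodies also survived the same chemistry. Clone-specific obstruction is possible, but it is the less likely explanation.

We might also have labelled hinge cysteines, adding constant background. That could shrink the response, but with similar incorporation and identical treatment, it is unlikely to erase it in just two clones.

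That leaves the switch itself. We need the dye to be quenched by accessible tryptophans or a neighbouring dye, then released when drug binds. This depends on each antibody's geometry, so good binders often stay flat.

We should read the flat pair as probable binders with poor quenching or poor release, and advance the responsive pair. Next, we compare their fluorescence in buffer and denaturant, with free dye as a reference. Little brightening means little initial quenching, while strong brightening means that drug fails to release the dye. A competition ELISA on labelled and unlabelled antibody will confirm binding. If it is retained, we try TAMRA or rhodamine 6G, different tag lengths, or labelling only one chain.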